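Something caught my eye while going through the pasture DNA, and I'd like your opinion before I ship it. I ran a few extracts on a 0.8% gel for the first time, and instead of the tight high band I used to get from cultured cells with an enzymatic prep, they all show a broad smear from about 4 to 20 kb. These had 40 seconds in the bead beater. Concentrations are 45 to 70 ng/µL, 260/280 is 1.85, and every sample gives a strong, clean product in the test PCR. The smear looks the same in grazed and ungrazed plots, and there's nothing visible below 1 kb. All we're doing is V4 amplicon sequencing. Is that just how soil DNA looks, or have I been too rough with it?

That's normal for bead-beaten soil DNA, and I'd ship it. Beads shear DNA into just this sort of range, whereas an enzymatic prep leaves it long enough to bunch into one high band. The V4 amplicon is only about 290 bp, so even your shortest visible fragments are more than ten times the length you need.

Your other checks agree. Badly degraded DNA would trail down into the hundreds of bases, your yields and purity are good, and the test PCR shows that the extracts amplify. The matching smears also give no hint that grazed and ungrazed samples fared differently.

Keep the 40 seconds for any remaining samples. Gentler beating could underrepresent tough cells such as actinobacteria and spore formers, and changing it midway would add a batch effect. You would only need a gentler prep if you later wanted very long reads.

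For the shipment, I'd do the following:

1. Check the facility's requirements. Around 20 µL at 10 ng/µL is usually plenty. If your concentrations came from a NanoDrop, measure them with a dye assay such as Qubit, since humic substances inflate absorbance readings.
2. Include your extraction blanks, even if they read zero, and a mock community if you have one.
3. Mix grazed and ungrazed samples across the plate, so that treatment isn't confounded with position or batch.
4. Send the DNA in well-sealed tubes or plates, on dry ice or cold packs as the facility prefers, early in the week.
5. Keep at least half of each extract at −20 °C or −80 °C in case anything needs repeating.

Mention on the submission form that these are bead-beaten soil extracts for amplicon sequencing, and attach the gel image. Some facilities apply a general genomic DNA integrity check that flags any smear, and if yours does, you can tell them to go ahead.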